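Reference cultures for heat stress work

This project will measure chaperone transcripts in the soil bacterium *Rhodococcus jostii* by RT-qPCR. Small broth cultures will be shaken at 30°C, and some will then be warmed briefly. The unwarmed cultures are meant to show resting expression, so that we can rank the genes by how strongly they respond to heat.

A resting expression level can include a response to the growth vessel. In *Rhodococcus equi*, certain plastic tubes turn on vapA at 30°C, and strongly inducing polypropylene raises its mRNA around 70-fold above glass. Such an effect is unproven in *R. jostii*, so begin with glass and check plastic before using it.

1. Grow starters and experimental cultures in glass, and specify it in the protocol. An elevated reference would make a responsive gene look weak.
2. To assess a disposable lot, inoculate at least three of its tubes and three glass tubes from one starter at 30°C. The shared inoculum keeps starter differences out of the comparison.
3. Include a heat-stressed glass culture to show that the assay detects a rise.
4. Harvest together and measure the intended transcripts, since equal growth does not demonstrate equal expression.
5. Accept the lot only if it matches unwarmed glass. Because a sample cannot vouch for every tube, include a glass reference in each later experiment.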